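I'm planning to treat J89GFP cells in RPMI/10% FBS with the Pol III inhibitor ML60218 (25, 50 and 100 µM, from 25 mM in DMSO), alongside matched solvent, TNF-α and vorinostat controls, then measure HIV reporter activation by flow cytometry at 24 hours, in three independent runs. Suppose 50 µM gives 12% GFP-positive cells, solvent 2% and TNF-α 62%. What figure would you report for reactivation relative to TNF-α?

Your stock contributes 0.1%, 0.2% and 0.4% DMSO at the three doses. DMSO can nudge the HIV promoter, but your matched solvent already measures that, and 0.2% is usually well tolerated. Ideally the TNF-α wells should contain the same amount, although a one-point difference in their baseline would barely move the answer.

The inhibitor also restricts tRNA and 5S RNA synthesis, so it could injure cells, and dying cells can gain green autofluorescence. To explain your result by selective survival alone, roughly 85% of the GFP-negative cells would have to disappear while the positive ones were spared. Autofluorescence would require a tenth of the gated cells to cross the threshold. Neither is likely among live singlets at 24 hours, since existing tRNAs and ribosomes last for days. A viability dye and cell counts will make substantial toxicity obvious.

I would report about 17% of the TNF-α response after background subtraction, calculated as (12 − 2)/(62 − 2) × 100. Calculate it within each run, then give the mean and spread alongside the raw percentages and viability. The uncorrected ratio, 19%, would credit the drug with spontaneous activation.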